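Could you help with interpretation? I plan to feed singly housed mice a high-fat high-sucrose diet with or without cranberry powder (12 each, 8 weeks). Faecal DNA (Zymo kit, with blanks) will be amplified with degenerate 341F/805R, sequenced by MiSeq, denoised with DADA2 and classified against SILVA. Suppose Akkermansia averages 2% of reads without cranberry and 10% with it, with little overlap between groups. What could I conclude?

You could conclude that cranberry powder raises the relative abundance of faecal Akkermansia roughly fivefold in mice on this diet, assuming they were randomly allocated. With 12 independently housed animals per group and little overlap, that is a convincing effect. Report the individual values, a confidence interval and a rank-based test, corrected for multiple comparisons if you screen many genera.

Extraction, primer matching and 16S copy number all favour some taxa over others, so could the method have produced the difference? It would have to recover Akkermansia several times more efficiently in one group. Both groups go through the same kit, primers and pipeline, so these biases are largely shared. They can move the exact percentages and modestly alter the ratio, but are very unlikely to create a consistent gap from 2% to 10%. Contamination is also implausible at that level in faeces with clean blanks.

The percentages describe shares of reads, so state the finding as a substantial enrichment of Akkermansia within the faecal community after eight weeks of cranberry.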